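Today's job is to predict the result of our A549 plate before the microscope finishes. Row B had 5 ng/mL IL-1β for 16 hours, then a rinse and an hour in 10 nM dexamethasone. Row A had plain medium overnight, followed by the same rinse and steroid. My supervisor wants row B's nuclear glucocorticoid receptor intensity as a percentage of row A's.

These intensities arise from receptor entering nuclei during the final hour, when row B no longer had any added cytokine. IL-1β appears to inhibit accumulation only when present both beforehand and alongside the steroid, so the long pretreatment does not justify predicting a deficit. I expect 100 × B / A to be near 100, although limited evidence leaves room for a small dip. A value near 70 belongs to continuous exposure. To check, I will add a row next time that receives IL-1β overnight and again with the dexamethasone.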